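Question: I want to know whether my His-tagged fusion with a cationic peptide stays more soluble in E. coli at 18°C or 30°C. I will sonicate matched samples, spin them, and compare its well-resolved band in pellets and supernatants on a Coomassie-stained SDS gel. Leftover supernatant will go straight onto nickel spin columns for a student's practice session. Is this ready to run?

Best answer: Yes. It resembles a risky design, in which recovery through one binding site stands in for abundance. When something covers that site, material goes uncounted. Soluble cationic fusions can run through nickel columns, possibly because their tags are hidden, so a comparison of eluates could pick the wrong temperature.

For that to mislead you, though, your measurement would have to come after capture. Yours comes before it. SDS unfolds the samples, and Coomassie does not need an exposed His tag. Your student may recover little, but that cannot change the gel.

Use your usual lysis buffer, with no overnight detergent treatment. Resuspend each pellet to the original sample volume, load equal volumes, and divide the supernatant band by the sum of both bands at each temperature.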